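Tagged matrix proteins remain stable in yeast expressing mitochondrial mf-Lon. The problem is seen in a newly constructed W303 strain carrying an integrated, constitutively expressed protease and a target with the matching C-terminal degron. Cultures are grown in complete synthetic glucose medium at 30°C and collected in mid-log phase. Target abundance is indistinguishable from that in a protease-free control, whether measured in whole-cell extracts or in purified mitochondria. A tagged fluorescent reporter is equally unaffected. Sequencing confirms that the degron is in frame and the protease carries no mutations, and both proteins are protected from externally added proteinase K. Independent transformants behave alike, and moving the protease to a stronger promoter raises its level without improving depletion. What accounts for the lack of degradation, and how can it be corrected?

The likeliest cause is that the cells still have plenty of adenine. In the yeast mitochondrial mf-Lon system, degradation is induced by adenine depletion, for reasons still unknown, even when the protease is expressed constitutively. Standard W303 carries ade2-1 and eventually exhausts its supply, but a mid-log culture in complete medium has not reached that point. This would explain why both substrates are stable and why extra protease does not help.

1. Confirm that the strain is ade2 by streaking on medium without adenine. Some W303 derivatives are ADE2, and an ADE2 construction marker has the same effect. These cells make their own purines, so withdrawal may not work until the gene is deleted or ade2-1 is crossed in.
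2. Grow the reporter strain and its protease-free control with 50 mg/L adenine to an OD600 of 1.2 to 1.5, wash twice, and split each at about OD600 3 into 1% glucose medium with no adenine or with 50 mg/L. Alongside, let cultures exhaust medium containing 19 mg/L for 16 to 18 hours without diluting back. Reddening shows that adenine has run low.
3. Sample the shifted cultures hourly from 0 to 4 hours, expecting loss after two to three, and again at 8, 16 and 24 if needed. Blot against an untagged matrix protein, since the pigment in starved ade2 cells fluoresces and can mask loss of a red reporter. Depletion that requires both protease and low adenine confirms the diagnosis.
4. Repeat with the real target and adopt the earliest effective time. Keep an identically starved protease-free control, because adenine limitation itself alters growth and metabolism.

If starved ade2 cells still fail to degrade the reporter, check localisation next. Proteinase K protection in intact mitochondria does not distinguish the matrix from the intermembrane space, so repeat it on mitoplasts and look for presequence cleavage. A well-established presequence such as Su9 should correct poor targeting. If the protease is in the matrix, check its solubility, remove any tag that might hinder assembly, and compare it with a published working strain in the same medium.

Where the experiment requires unstarved, dividing cells, a repressible promoter or temperature-sensitive allele is the better approach.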